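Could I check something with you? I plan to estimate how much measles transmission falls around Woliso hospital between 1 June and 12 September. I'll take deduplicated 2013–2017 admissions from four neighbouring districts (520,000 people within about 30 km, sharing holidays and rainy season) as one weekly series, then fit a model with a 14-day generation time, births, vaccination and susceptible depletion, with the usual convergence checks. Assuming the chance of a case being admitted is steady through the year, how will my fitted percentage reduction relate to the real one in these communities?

Let's start with what admissions respond to. They are infections multiplied by the chance of admission, and we learn about transmission from how counts change between one 14-day generation and the next. If that chance is steady, it cancels from those ratios. It still affects how many susceptibles we think have been used up, so we need to estimate it or allow for it in the fit.

Now suppose there were no seasonal drop at all. Could pooling manufacture one? If one district's outbreak faded in June and another's took off in September, the summed curve would have a trough that we might mistake for reduced transmission. But to dominate our estimate, such handovers would have to fall near the same dates repeatedly, or one would have to supply most of the information. Without seasonal forcing, we would expect them to wander around the calendar. These districts are also close neighbours, probably linked by regular travel, and share the holidays and rains that would drive a real drop. Staggered outbreaks are therefore more likely to add noise than to create the pattern.

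We could also see cases fall simply because an epidemic has run short of susceptibles. Our model already accounts for that through depletion, births and vaccination. The two explanations also predict different things: exhaustion keeps transmission low until susceptibles rebuild, whereas a seasonal dip lifts after mid-September. Several years of data give us a reasonable basis for separating them.

So we should expect the fitted percentage to approximate the real reduction, with no strong reason for a bias in either direction. We can read it as an average across the four districts, weighted towards those contributing most cases, for 1 June to 12 September relative to the rest of the year. It will capture the combined effect of holidays, rains and anything else in that window.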